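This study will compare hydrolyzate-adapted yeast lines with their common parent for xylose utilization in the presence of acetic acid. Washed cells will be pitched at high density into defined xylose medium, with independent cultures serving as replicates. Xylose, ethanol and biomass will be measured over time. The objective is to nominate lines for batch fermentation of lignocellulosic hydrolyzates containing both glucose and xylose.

Preculture sugar will be an experimental factor. Adaptation may improve either induced xylose uptake or the transition from glucose, so using only pre-induced inocula could misorder the lines.

Each strain will therefore be precultured separately on 50 g/L glucose and 50 g/L xylose, and harvested at a matched stage before sugar depletion. Both inocula will be assayed at 0, 5, 10 and 15 g/L acetic acid under identical pH and aeration.

The primary outcome will be q = decrease in xylose concentration / (elapsed time × mean biomass concentration). A common interval will run from pitching to a point preceding any xylose exhaustion, with lag retained. Ethanol yield and the ratio q(glucose-grown)/q(xylose-grown) will be secondary outcomes.

Lines will be ranked against the parent within each preculture and acid level. Because evidence for reversals is sparse, the strain × preculture interaction will be tested before any pooling. Conflicts will be resolved in favor of glucose-grown results, since the intended process consumes glucose first. Nominees will be confirmed by specific and volumetric rates in real hydrolyzate.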